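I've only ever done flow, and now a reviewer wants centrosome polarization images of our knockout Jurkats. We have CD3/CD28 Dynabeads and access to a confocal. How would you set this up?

I'd use coverslips coated with 10 µg/ml anti-CD3 overnight at 4°C, because Jurkats can engulf Dynabeads, which can mimic polarization. Settle 200,000 knockout or control cells per coverslip for 5 and 15 minutes at 37°C, with polylysine alone as your negative.

Fix in 4% PFA for 15 minutes, permeabilize with 0.1% Triton, block with BSA, and stain with rabbit anti-pericentrin, then secondary, phalloidin and DAPI.

Collect 0.3 µm stacks at 63x. Measure centrosome height above the glass relative to cell height, blinded, in 50 cells per condition across three experiments.

If the reviewer wants conjugates, use dye-labeled, SEE-pulsed Raji cells. Your Dynabeads, at 1:1 for 5 to 10 minutes, are a fallback only if phalloidin stacks show that few are enclosed or deeply wrapped. Even then, score only cells with one clearly external bead.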